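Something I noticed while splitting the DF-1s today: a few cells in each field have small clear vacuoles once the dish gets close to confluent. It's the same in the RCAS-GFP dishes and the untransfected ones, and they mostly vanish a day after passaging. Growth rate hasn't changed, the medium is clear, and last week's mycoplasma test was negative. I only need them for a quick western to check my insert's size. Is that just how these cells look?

Yes, that is normal for DF-1s. A few clear vacuoles are common as the cells get crowded and the medium becomes spent. Yours clear after passaging, appear equally in untransfected dishes and come with normal growth and a negative mycoplasma test, so I would go ahead with the western. Splitting at about 80% confluence will keep them to a minimum.

For the size check, I would do the following:

1. Harvest once the virus has spread, usually five to seven days after transfection. Your RCAS-GFP dishes are a handy guide, although a larger insert may lag behind.

2. Rinse a nearly confluent 6 cm dish twice in cold PBS and lyse in about 200 µl of RIPA with protease inhibitors. Leave it on ice for 20 minutes, then spin for 10 minutes at top speed at 4°C.

3. Load about 20 µg beside the same amount of RCAS-GFP lysate, which will reveal any endogenous or nonspecific bands.

Include any tag when calculating the expected size, and freeze the spare lysate in case you want to rerun it.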